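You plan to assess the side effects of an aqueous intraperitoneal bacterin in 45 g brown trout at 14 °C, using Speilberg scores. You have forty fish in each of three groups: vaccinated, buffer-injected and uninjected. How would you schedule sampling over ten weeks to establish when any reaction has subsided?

Model answer: Recovery is being defined by the absence of one sign, and reactions that never produce that sign will be invisible on any schedule. Similarly, an RNA-cutting enzyme can spare ribosomal RNA, possibly through substrate preference, and seem clean while disrupting many genes.

Speilberg scores chiefly reflect adhesions, including pigment only at grades 5–6. Rainbow trout show pigment without adhesions after plain bacterin. If brown trout do too, which is only a suspicion, recovery could be declared too soon.

I would sample twenty per group at three weeks and twenty at ten, grading pigmentation and adhesions independently from 0 to 3. Excess pigment in adhesion-free vaccinated fish would confirm the suspicion. On both dates I would also seek what the grades omit, recording abdominal fluid and staining for fibrin with martius scarlet blue, and call a finding resolved only when it matches concurrent controls.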